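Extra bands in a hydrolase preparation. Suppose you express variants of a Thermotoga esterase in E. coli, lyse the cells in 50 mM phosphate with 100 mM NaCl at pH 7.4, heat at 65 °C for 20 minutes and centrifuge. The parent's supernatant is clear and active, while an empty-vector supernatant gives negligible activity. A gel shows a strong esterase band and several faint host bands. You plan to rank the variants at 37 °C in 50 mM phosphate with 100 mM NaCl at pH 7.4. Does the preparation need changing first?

No change is needed. Heating removes much of the host protein but seldom all of it, so faint extra bands are normal.

There is a situation in which a good gel misleads. An enzyme recovered by heating at neutral pH can give a preparation that largely precipitates when it is later acidified. This has been noted in passing for an archaeal reductase taken to pH 5.5, and the cause is unknown. The concern is that solubility in one mixture does not guarantee solubility in another.

Your assay uses the same phosphate, salt and pH in which the esterase was recovered soluble and active. There is no acid step, and heat enrichment is sound for this use. Proceed as follows.

1. Grow and lyse all variants alike, including the parent and an empty-vector culture in each batch. These provide a reference activity and a background.
2. Heat every lysate at 65 °C for 20 minutes, using equal volumes so that the samples warm at the same rate.
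3. Cool and centrifuge the samples. Transfer the supernatants without disturbing the pellets, because carried-over debris scatters light.
4. Run equal volumes on SDS-PAGE and estimate the amount of esterase in each. A variant with a weak band may give a low rate simply because there is less of it.
5. Dilute the samples in the same phosphate buffer, add substrate and measure initial rates at 37 °C. Include a buffer blank to measure spontaneous ester hydrolysis.
6. Subtract the background and compare each variant with the parent. Divide by the amount of esterase if you want activity per unit of enzyme.

The empty-vector control already shows that the remaining host proteins contribute little activity, so a resin step would add cost without solving any problem. Keep the heated supernatants and run the screen.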